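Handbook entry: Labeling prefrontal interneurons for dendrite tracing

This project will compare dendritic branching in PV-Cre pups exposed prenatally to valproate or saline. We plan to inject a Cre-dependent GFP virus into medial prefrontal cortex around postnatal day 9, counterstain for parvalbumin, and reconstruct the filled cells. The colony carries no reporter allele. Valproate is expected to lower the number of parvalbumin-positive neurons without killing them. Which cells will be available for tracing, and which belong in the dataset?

1. Set aside about three valproate and three saline pups, and collect their brains at the planned injection age. Access depends on what the cells contain when the virus arrives.

2. Stain for Cre protein together with parvalbumin protein. Parvalbumin alone will underestimate your reach. After prenatal valproate, extra neurons in this region lack the marker yet contain Cre, possibly left over from earlier transcription, so the virus can label them without a reporter allele.

3. On separate sections, pair the Cre antibody with a probe for parvalbumin transcript. This shows whether the message is undetectable too.

4. For each pup, count all Cre-positive cells and calculate the fraction lacking parvalbumin. A steady total with a larger negative fraction after valproate indicates that the affected cells are accessible.

5. If Cre counts drop along with parvalbumin, try an earlier injection or a permanent lineage label first. The virus needs Cre to turn on GFP.

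6. If Cre holds, confirm access with a prompt pilot injection. Infuse 1 µL per site of HSV-DIO-GFP (1 × 10^6 infectious particles/mL) at 100 nL/min around day 9, which gives labeling by day 12. This schedule works, although AAV or a later injection might serve equally well.

7. Inject Cre-negative pups in the same way to measure leak. A missing parvalbumin signal cannot tell you that a cell was labeled in error.

8. Count every GFP-positive cell before opening the parvalbumin channel. Selecting only double-positive cells would remove the very neurons that valproate altered.

9. Compare the marker-negative share between groups. Attribute only the excess over saline to valproate, since controls can have such cells too.

10. Once the stain and pilot pass, inject the cohort and trace well-filled neurons of both classes, recording parvalbumin status beside each reconstruction.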